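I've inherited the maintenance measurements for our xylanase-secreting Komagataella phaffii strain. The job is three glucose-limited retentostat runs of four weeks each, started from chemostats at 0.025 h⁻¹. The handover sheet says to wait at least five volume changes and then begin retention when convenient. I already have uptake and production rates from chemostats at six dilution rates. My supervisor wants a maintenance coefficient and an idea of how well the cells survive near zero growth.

The usual rule of at least five volume changes covers medium washout, but sets no upper limit on a phase that can affect later adaptation. Holding this yeast about a week beyond day 12 can nearly double retentostat maintenance and reduce viability and biomass yield, despite adding few generations. Support for that is narrow, and I'd need replicates at different durations to know our strain's window.

I'll fix the switch dates first and inoculate accordingly. Each run switches between 280 and 290 chemostat hours, with steady state confirmed. Equipment delays will postpone inoculation, and overruns stay out of the average.

I'll fit maintenance, mS, to each biomass curve using qS = μ/YXS + mS + qP/YPS. Uptake qS and production qP are per viable biomass, growth rate μ must allow for death, and the Y terms are maximum yields.

For a prediction, I'll regress product-corrected chemostat uptake against growth rate in moving windows of three dilution rates, taking parameters where they stabilize. If biomass falls short, I'll check chemostat duration, filter leakage and feed before blaming xylanase.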